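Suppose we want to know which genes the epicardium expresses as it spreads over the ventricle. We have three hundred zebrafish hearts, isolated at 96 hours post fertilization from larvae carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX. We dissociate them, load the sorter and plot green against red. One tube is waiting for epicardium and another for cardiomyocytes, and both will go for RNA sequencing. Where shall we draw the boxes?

You will be tempted to take only green cells without red. But some ventricular epicardial cells are faintly mCherry-positive, so that box loses them and probably overweights the outflow tract. General epicardial markers won't warn you, since both regions express them. First image intact hearts of the same age, and locate the double-positive cells in single confocal sections. If they are epicardial, keep them, and take red-only cells as your cardiomyocytes. The evidence covers just this reporter pair at this age, so look for yourselves in any other fish.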